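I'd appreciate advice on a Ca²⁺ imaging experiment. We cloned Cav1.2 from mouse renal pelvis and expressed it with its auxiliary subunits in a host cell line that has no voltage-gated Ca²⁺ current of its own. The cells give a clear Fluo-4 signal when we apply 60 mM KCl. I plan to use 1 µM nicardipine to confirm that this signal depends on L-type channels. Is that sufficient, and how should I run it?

Yes, that is sufficient. A lone dihydropyridine becomes hard to interpret when other channels could explain the outcome. In the intact pelvis, waves that withstand nicardipine might rely on Cav1.3, and their loss in isradipine might partly reflect T-type inhibition. There I would titrate both drugs beside a selective T-type blocker. Your host cells bring no voltage-gated Ca²⁺ current, and you supplied only Cav1.2, so neither ambiguity arises.

Record a resting baseline and a first KCl response, then wash until fluorescence recovers. Incubate with 1 µM nicardipine for ten minutes and repeat the challenge with the drug still present. Put sister coverslips through the same sequence in vehicle to account for rundown and bleaching.

Subtract background, calculate each peak as (F − F₀) / F₀ using resting fluorescence as F₀, and divide the second peak by the first. Compare that ratio between drug and vehicle across independent cultures. If nicardipine removes the response while vehicle preserves it, report that the signal depends on the expressed L-type channel.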